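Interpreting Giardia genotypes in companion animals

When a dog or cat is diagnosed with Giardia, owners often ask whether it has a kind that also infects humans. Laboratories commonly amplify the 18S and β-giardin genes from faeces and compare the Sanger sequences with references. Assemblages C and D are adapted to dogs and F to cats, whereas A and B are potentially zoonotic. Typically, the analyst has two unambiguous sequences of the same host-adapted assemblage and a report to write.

A genotyping PCR can amplify one member of a mixed infection so preferentially that the other leaves no visible trace. The 18S and β-giardin assays often share a weakness for detecting B, so their agreement confirms one assemblage without excluding another.

Record such animals as undetermined and add a complementary assay, such as glutamate dehydrogenase, checking its coverage with known mixtures because primers vary. Reliable A or B at any locus counts as carriage. Issue "none detected" only after successful testing able to expose both. If the added assay fails, the status remains undetermined.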